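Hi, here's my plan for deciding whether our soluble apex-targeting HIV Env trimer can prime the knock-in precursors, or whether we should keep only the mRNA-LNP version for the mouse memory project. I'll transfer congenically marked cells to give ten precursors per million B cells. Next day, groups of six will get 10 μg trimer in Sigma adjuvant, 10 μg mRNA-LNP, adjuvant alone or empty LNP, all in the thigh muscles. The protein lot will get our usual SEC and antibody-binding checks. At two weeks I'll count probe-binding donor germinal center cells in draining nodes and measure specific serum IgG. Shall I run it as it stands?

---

Ten precursors per million is a demanding but relevant frequency, two weeks is reasonable for germinal centers, and your vehicle groups cover background. SEC and antibody binding should catch a bad lot, assuming your panel includes an antibody that needs the closed apex. Serum IgG could come entirely from host cells, particularly against the soluble trimer's exposed base, but your congenic, probe-binding counts avoid that ambiguity. A positive donor response would be convincing.

An empty protein group would be harder to read. Using the thigh for everything looks fair, yet it may favor one formulation. LNPs work very well from muscle, reach the draining nodes and keep producing antigen for days. The soluble trimer arrives as a single bolus with only one apex site per molecule, and Sigma adjuvant is a low-oil emulsion that provides little depot. With so few donor cells, only a handful may pass through those nodes while intact antigen is plentiful, and they must compete with host cells. Intraperitoneal delivery, a usual route for this adjuvant in transfer models, reaches the spleen and its much larger pool of precursors.

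You could therefore find almost no donor germinal center cells with a trimer that primes adequately by another route. Host IgG would make this more misleading, because it would suggest that the immunization had worked and the precursors simply could not respond. I can't say that outcome is more likely than not, but it is plausible enough to undermine a decision to discard the protein.

I would make one addition before running it: give another group the same trimer and adjuvant intraperitoneally, with a matching adjuvant control, and count donor germinal center cells in the spleen. Go with mRNA alone if it recruits donor cells and the protein fails by both routes.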